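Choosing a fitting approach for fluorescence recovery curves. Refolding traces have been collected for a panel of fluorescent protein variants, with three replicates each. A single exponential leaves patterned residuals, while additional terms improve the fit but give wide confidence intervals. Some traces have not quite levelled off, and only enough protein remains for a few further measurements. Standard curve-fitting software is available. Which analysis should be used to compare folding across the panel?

Use the time to half recovery as the main comparison, with recovery at a fixed time as a second measure. Both can be read without choosing a number of exponentials, whereas your individual rates are too poorly determined to rank variants.

Normalise to each variant's native control, if available, and use a common time window. Calculate both measures for each replicate, show all three values, and compare log half-times by ANOVA, with Dunnett's test against the parent. A double exponential is fine for interpolation even when its parameters are uncertain.

Half-times do need a trustworthy plateau, so spend the remaining protein on long runs of the unfinished variants, with matched native controls. A small, slow tail may be immature protein making its chromophore, at a rate that differs between variants. Alongside each, refold an aliquot denatured with 5 mM dithionite to measure chromophore reoxidation. If the rates match, subtract the fitted tail before calculating either measure. If you still have the refolded samples, rereading them may supply endpoints for free. Where the plateau remains unknown, use the time to a fixed fraction of native fluorescence, or report the overall recovery half-time as a lower bound.

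If you need separate phases for a mechanistic argument, fit each variant's replicates globally to two exponentials, sharing the rates and leaving amplitudes and plateaus free. Add a third for maturation where supported, excluding it from the folding fractions. Report only rates with bounded profile-likelihood intervals that survive trimming the last fifth of the trace.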